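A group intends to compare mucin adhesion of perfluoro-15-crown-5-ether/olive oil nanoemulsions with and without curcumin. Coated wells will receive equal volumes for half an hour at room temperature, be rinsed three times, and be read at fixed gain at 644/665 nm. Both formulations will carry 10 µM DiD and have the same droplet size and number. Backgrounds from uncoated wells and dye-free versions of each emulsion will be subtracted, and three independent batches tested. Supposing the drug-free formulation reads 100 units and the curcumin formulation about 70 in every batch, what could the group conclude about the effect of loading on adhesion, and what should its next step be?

Equal droplet size, number and volume mean that each well receives the same amount of material, and uncoated wells account for sticking to plastic. Agreement across three batches makes erratic rinsing or a single poor preparation unlikely. The difference between 100 and 70 would therefore be a reproducible difference in fluorescence. That signal, however, is the number of retained droplets multiplied by the brightness of each, and adding 10 µM DiD to both formulations does not establish equal brightness.

Curcumin absorbs mainly near 425 nm, so it should neither screen light at 644 or 665 nm nor accept energy from excited DiD. Any fluorescence of its own is removed by the dye-free blanks. But those blanks contain no DiD and cannot reveal a change in how well DiD emits.

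Such a change is plausible in these droplets. Neither compound dissolves appreciably in the perfluorocarbon or in water, so both crowd into the olive oil and interface, at local concentrations well above the nominal ones. There curcumin could quench DiD by contact, promote its aggregation or alter its environment. If loaded droplets were 30 percent dimmer, identical adhesion would give exactly the stated readings in every batch, with every control behaving properly. This is only a risk, but nothing in the design separates it from weaker binding.

The group could thus conclude that the curcumin formulation leaves about 30 percent less fluorescence on mucin, but not yet that it adheres less. The next step is to read a short dilution series of each intact emulsion from each batch, unrinsed, at matched droplet numbers and the same instrument settings, covering the signal range of the adhesion wells. If the blank-subtracted slopes agree, the result supports about 30 percent lower retention with loading. If the curcumin slope is about 70 percent of the other, brightness explains the gap and there is no evidence of altered adhesion. For any other ratio, each adhesion reading should be divided by its own slope and the corrected amounts compared.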